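Dear student,

Fly geneticists assign genes to pathways by matching mutant defects. A long-accepted null of the receptor Draper barely disturbs neuronal pruning, which suggests a second receptor. But that allele leaves some protein, probably enough for the job, since a true null disrupts pruning consistently. An unverified zero can send anyone hunting for an unnecessary explanation.

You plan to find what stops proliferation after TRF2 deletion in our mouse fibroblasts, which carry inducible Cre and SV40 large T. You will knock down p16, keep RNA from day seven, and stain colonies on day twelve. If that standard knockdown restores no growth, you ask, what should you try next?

Before widening the search, look at the candidate you omitted because it was already suppressed. Suppressed proteins can keep working, especially when driven hard. Large T is your Draper allele: it restrains p53, but persistent telomere signalling probably activates enough to matter. A screen for other pathways could cost you months while overlooking this one.

These fibroblasts are not p53-null. Expect them to induce p53 targets and stop growing after sustained uncapping. Use your saved RNA to compare Cdkn1a, Mdm2 and Gdf15 with undeleted controls. If they rise together, repeat the deletion in a verified Trp53 knockout to test dependence. Score transcripts as well as colonies, because fused chromosomes may prevent growth even without p53.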